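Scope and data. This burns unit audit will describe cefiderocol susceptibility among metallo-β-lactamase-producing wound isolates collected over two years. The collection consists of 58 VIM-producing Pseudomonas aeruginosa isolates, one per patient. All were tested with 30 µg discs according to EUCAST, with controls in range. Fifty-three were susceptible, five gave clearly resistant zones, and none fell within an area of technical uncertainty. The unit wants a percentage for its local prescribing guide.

Analysis. We will use the disc categories as recorded. We considered whether the resistant results needed confirmation before being counted. That precaution applies to metallo-β-lactamase-producing Enterobacterales, especially NDM-producing Klebsiella pneumoniae, whose cefiderocol MICs often lie near the breakpoint and whose zones can be falsely resistant even below the uncertain band. In those organisms, iron-depleted broth microdilution must decide every resistant or uncertain result.

Our isolates are all VIM-producing Pseudomonas aeruginosa, in which that problem appears largely absent. There are also no uncertain zones to resolve, so routine interpretation is appropriate.

We will apply the current EUCAST Pseudomonas breakpoints and divide susceptible isolates by all isolates tested. This gives 53 of 58, or 91%, which we will present with a 95% Wilson confidence interval. The five remaining isolates will be counted as resistant. The guide will state the species, carbapenemase, method and breakpoint version.

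Evidence on disc performance covers few brands and strains. Units using other materials can check theirs against reference MICs, but our analysis requires no additional testing.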